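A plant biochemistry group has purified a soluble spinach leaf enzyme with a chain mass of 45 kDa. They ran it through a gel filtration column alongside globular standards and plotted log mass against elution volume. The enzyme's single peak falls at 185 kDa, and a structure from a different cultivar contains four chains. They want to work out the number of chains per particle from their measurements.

Most people would first calculate 185/45 ≈ 4. To see what that assumes, start with what the pores sense, the hydrodynamic radius:

R = s(3Mv/4πN)^(1/3).

Here M is molar mass, v is partial specific volume, N is Avogadro's number, and s accounts for shape and hydration. Calibration assigns the mass of a standard with equal R, so for similar v,

M(apparent) = M × [s/s(standard)]³.

A 10% difference in s therefore moves the answer by roughly 30%. Dilution on the column can also dissociate particles, and rapidly exchanging species merge into one later peak. Together, compactness and dissociation can make six chains read as four.

Since one elution volume cannot determine both M and s, measure M independently by native mass spectrometry and mass photometry, then divide each species' mass by 45 kDa. Repeat at several concentrations, because equilibrium proportions depend on concentration.

Finally, the published structure constrains M only if the proteins assemble alike, and one cysteine can prevent that. Align the two sequences, run reducing and nonreducing gels, and remeasure with DTT if linked chains appear.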